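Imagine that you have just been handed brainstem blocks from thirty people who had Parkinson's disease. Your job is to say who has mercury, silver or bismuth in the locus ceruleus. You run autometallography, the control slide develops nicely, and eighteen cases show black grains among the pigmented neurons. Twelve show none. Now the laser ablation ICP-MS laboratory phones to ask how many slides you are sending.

Tell them thirty. I know why you want to say eighteen. If a stain can reveal about ten molecules in a cell, what could a less sensitive machine add? But those molecules have to be the right kind, such as metal sulfides or selenides. The machine counts the element however it is bound. So be ready for six or more of your twelve to show something, usually silver. We have only slender evidence for that rate, and it may not carry over to Parkinson's disease, which is why you will count for yourselves.

Cut adjacent sections, map all three elements on the matching side, and read the maps blind. Draw a two-by-two table. Your map-only count over twelve, with a binomial interval, tells you how often a clean slide misled you. You may also find grains with empty maps, so screening in reverse fails too.

And if you see both grains and silver? You have a suspect. Remove silver from the next section with potassium cyanide, observing the cyanide safety rules, and restain. If the grains go, silver is supported. If they stay, think mercury or bismuth.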